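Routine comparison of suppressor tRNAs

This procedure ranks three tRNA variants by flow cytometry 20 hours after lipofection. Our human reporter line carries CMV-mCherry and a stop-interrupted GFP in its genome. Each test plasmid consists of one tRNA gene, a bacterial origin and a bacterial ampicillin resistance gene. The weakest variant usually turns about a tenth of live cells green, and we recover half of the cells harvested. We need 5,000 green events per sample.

1. Read the plasmid map. A strong Pol II cassette on the same transfected molecule as a Pol III gene can greatly reduce the number of cells showing tRNA activity. Here the CMV cassette is chromosomal and the plasmids have no Pol II cassette, so use them as they are.
2. Transfect equal copy numbers with the same total DNA and lipid, because unequal doses would confound the ranking.
3. Include an empty-vector well. It reveals background readthrough and sets the green gate.
4. Harvest at least 100,000 cells per sample, since 5,000 ÷ (0.10 × 0.50) = 100,000. Add your normal handling allowance. The positive fraction is already known, so a larger planning margin is unnecessary.
5. Collect every sample at 20 hours, because GFP accumulates over time.
6. Record the green percentage of live single cells and the brightness of those positives. The first describes how many cells respond, and the second describes how strongly.
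7. Repeat on separate days and rank the variants directly. Replication shows whether their differences exceed ordinary transfection variability.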